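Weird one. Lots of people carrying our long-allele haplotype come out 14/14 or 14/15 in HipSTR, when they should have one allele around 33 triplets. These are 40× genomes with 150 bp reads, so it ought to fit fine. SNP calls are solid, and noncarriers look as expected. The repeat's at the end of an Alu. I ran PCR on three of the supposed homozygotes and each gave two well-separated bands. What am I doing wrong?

Probably nothing. Your PCR points to HipSTR dropping the long allele, with 14/15 likely being stutter from the short one. Thirty-three triplets take up 99 bases, so few reads span them with good flanks. One flank is also Alu, so those reads are easily clipped, mismapped or filtered.

Check your three PCR samples in IGV with soft clips and low mapping quality reads visible. Roughly halved HipSTR depth in carriers would support dropout. If spanning reads are present, check the log for filtering and make sure your repeat coordinates cover the whole tract. Meanwhile, treat carriers' apparently short genotypes as missing.

ExpansionHunter also uses partly spanning reads and may recover the allele, but treat its lengths as approximate. For exact counts, keep the genomes for SNP haplotypes and sequence deep long-read amplicons, with primers outside the Alu. Include everyone you're comparing, since dropout can look like a clean homozygote. Nanopore counts can be offset at any depth, so use one basecalling model and check a subset by fluorescent PCR sizing.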